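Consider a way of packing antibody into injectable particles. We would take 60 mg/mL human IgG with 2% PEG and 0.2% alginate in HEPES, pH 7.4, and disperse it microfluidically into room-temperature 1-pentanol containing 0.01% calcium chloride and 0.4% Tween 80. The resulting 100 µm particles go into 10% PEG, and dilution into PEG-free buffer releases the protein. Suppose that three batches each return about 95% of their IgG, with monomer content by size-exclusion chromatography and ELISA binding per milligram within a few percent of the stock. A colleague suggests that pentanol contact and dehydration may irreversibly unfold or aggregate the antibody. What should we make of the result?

Pentanol dissolves a limited amount of water but essentially no antibody, so it draws water out of each droplet while leaving the IgG inside. As the droplet shrinks, the concentrating PEG precipitates the antibody, and calcium cross-links the alginate into a mesh around it. Precipitation by PEG works mainly through excluded volume and generally leaves proteins folded. The 10% PEG bath keeps the IgG insoluble, and dilution lets it dissolve again. Direct solvent contact is largely confined to the droplet surface, where Tween 80 competes with protein for the interface.

Our colleague's suggestion is chemically reasonable, since alcohols and drying can both damage proteins. For it to matter here, though, a substantial fraction would have to remain damaged after release, and we have measured what that would cause. Insoluble aggregates would lower recovery, yet we get about 95% back. Soluble aggregates would lower the monomer content, and misfolded monomers with disrupted binding regions would lower ELISA binding per milligram, yet both are within a few percent of the stock. High recovery also means we are not merely assaying a small surviving fraction. Any unfolding that reverses on release does not affect the antibody we obtain.

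We can therefore conclude, consistently across three batches, that the process packs and releases IgG with about 95% recovery and with its monomeric state and binding activity essentially preserved. Pentanol contact and dehydration cause no substantial irreversible damage under these conditions.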